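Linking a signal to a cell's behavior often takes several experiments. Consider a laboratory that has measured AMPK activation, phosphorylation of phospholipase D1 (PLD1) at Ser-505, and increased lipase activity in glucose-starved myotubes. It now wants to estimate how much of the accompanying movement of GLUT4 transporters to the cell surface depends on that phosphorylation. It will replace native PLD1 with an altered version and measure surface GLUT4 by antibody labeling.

The estimate is meaningful only if the replacement works normally at rest. The customary S505A reportedly lacks basal activity, so it would credit phosphorylation with everything the lipase contributes to trafficking. Use S505Q, in which glutamine prevents phosphorylation while sparing catalysis.

Because support for this choice is limited, confirm before measuring GLUT4 that resting lipase activity above empty vector matches that of equally expressed wild type. Include catalytically inactive PLD1 to show what total loss does. For an uncharacterized site, prepare both substitutions and select by the same resting measurement.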